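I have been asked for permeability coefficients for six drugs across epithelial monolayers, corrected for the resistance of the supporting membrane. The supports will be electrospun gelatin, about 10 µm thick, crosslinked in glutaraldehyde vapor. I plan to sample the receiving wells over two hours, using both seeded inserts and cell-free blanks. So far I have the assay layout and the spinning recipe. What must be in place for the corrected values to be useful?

Each flux reading comes from drug crossing the cells and the support in series, so I calculate 1/P(cells) = 1/P(total) − 1/P(blank). Humid glutaraldehyde vapor can merge gelatin fibers and close pores. If that makes the support dominant or variable, I will be subtracting two large, noisy resistances.

Membrane preparation therefore comes first. Thin gelatin laid on a far thicker polyvinylpyrrolidone (PVP) fiber mat keeps its fiber dimensions over 60–120 minutes of room-temperature crosslinking. The PVP collapses to a film, which can steady the membrane during mounting and wash out later.

From a single session I will take bare, foil-backed and PVP-backed samples, giving each 90 minutes over 25% glutaraldehyde in separate identical chambers. Electron micrographs before, after and following washing will give fiber diameters and pore areas.

Should PVP alone preserve the pores, I would lean toward its taking up water. Should foil match it while bare mats fuse, I would suspect anchoring. Should bare mats stay porous and mount whole, I will use them. Failing that, I will try PVP, dissolve it, quench, and prepare blanks and seeded inserts identically.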